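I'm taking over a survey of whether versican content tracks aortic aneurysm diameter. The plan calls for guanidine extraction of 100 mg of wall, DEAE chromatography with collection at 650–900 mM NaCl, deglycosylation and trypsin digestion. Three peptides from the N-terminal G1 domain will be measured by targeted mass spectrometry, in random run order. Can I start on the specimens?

There is a purification between the tissue and the number, and I'm assuming that it passes every form of the target alike. If recovery differs between forms, the product takes on a composition of its own. Lipid vesicles fused inside oil-borne droplets do this: they emerge with a changed lipid ratio, possibly because some lipids escape into the oil.

Here the favoured molecules carry glycosaminoglycans. Cleaved G1 fragments such as versikine have none and elute sooner. A wall with more cleavage would seem to hold less versican, which could create or conceal a trend with diameter.

So I can't start yet. In aneurysmal aorta, this loss leaves G1 weaker in the late peak than in crude extract, for aggrecan as well. The roughly threefold overall proteoglycan enrichment doesn't rescue it, and summing peptides could mask it, since C-terminal G3 tends to rise. I'll reserve extract after dialysis into 150 mM NaCl, pH 7.5, and measure my three peptides there. Any late-peak results will be reported by domain as chain-bearing forms.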